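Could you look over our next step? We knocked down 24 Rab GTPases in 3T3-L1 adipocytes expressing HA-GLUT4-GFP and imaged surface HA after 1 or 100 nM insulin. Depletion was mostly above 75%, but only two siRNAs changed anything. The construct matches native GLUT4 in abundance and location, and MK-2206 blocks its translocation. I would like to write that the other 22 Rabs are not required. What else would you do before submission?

Hold that claim, because a reporter with those credentials can still miss knockdowns that affect native GLUT4. Deplete about ten known regulators in your line and its parent together. Measure surface HA in yours, native surface GLUT4 with LM048 in the parent, and surface transferrin receptor in both. Normalise to non-targeting wells and regress reporter-line responses on parental ones. You need a slope near one with only replicate noise. If the receptor agrees but GLUT4 is flat, suspect the construct. Retest the 22 Rabs in parental cells before calling them dispensable.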